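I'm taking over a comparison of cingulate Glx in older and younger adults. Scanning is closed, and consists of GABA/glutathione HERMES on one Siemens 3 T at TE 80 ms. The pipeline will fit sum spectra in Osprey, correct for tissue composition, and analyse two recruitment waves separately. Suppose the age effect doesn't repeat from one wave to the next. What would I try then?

Atrophy is what everyone would ask about, but tissue composition is already in the pipeline.

I'm more uneasy about comparing groups on a faint, overlapped signal. Its fitted size may shift with data quality, so a group effect can come and go as quality changes. If linewidth differs by age in one wave, I could mistake that for ageing, in either direction.

Sum Glx can track linewidth in adults, probably through overlap, and can vary more than Glx from the GABA difference spectrum, despite keeping every transient unsubtracted. Neither reliably matches the short-TE PRESS ranking, and rescaling won't help, so my result stays exploratory.

Reports from other labs are mixed. With ages hidden, I'll check both measures' coefficients of variation and linewidth correlations, and inspect drift. I'll specify the difference spectrum now, keep the sum as a sensitivity analysis, then compare spectral quality between groups and adjust for linewidth.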